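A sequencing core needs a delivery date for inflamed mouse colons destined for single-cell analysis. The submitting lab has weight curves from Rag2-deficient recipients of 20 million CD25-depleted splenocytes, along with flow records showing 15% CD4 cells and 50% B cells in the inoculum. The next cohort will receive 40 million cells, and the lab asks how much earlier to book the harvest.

The usual extrapolation assumes that unchanged proportions mean equal or faster disease, but regulatory T cells are rebuilt after injection. Depletion spares CD25−Foxp3+ cells, some conventional cells convert, and B cells help those converts accumulate. Protection additionally requires a large conventional pool, so the relevant quantity is absolute:

CD4 dose = viable cells × CD4 fraction.

Here, 20 million × 0.15 gives a colitogenic 3 million, whereas 40 million gives 6 million, enough to protect. There may be no inflammation to sequence. Keep 20 million and the existing schedule. This threshold is thinly supported, so check increases alongside that dose using day 28 histology.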